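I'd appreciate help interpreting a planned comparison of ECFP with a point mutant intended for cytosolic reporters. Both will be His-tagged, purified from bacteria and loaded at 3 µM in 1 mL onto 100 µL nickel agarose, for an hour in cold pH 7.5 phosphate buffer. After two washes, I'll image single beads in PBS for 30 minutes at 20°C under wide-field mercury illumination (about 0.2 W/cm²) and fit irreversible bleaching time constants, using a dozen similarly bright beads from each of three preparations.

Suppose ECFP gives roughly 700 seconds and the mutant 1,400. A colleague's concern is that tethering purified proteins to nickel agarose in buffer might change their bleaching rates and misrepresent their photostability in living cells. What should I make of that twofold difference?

I start with what a bead assay relies on. It suits soluble GFP-type proteins because their chromophore sits inside a rigid barrel, so holding them by a terminal tag in a gel that is mostly water barely changes its surroundings. ECFP and a well-folded point mutant both have that property. Nearby nickel could quench some fluorescence, but to create this result it would have to protect one variant twice as much as the other, despite identical tags and nearly identical surfaces. I find that unlikely.

The method also needs beads that are optically thin and supplied with oxygen. Loading 3 nmol onto 100 µL gives about 30 µM protein, which means an absorbance of roughly 0.01 across a 100 µm bead, so self-shading is negligible. Oxygen diffuses across such a bead in seconds, while bleaching takes many minutes. The protein concentration and pH are also reasonable matches for a cytosolic reporter. Cellular reductants and lower oxygen could shift the absolute rates, but I would expect them to move both variants in much the same way.

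I also wonder about reversible darkening, which cyan proteins do show. At this intensity it should appear as an early drop that settles well before 700 seconds. As long as the irreversible fit excludes that phase or gives it a separate term, it won't explain the difference.

I would therefore take the result at face value: the mutant bleaches irreversibly at about half the rate of ECFP under this illumination, with a half-life near 16 minutes against 8, and it will probably keep a similar advantage in the cytosol at comparable wide-field intensities. Bleaching both in cells would give you the exact figures there, but tethering is no good reason to discount the improvement.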